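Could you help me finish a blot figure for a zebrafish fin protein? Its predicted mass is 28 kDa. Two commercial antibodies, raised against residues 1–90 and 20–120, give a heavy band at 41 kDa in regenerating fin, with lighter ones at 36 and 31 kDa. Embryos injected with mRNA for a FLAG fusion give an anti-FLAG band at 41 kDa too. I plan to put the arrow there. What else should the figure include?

Hold off on the arrow until you have tested all three bands. Your immunogens share residues 20–90, so both antibodies could bind the same abundant, unrelated protein. FLAG can also retard a protein more than its mass suggests, which could bring your standard level with that off-target. Your protein might be one of the lighter bands underneath.

1. Obtain an antibody against the C-terminus, outside both immunogens.
2. Express tagged and untagged versions alongside an empty-vector control, and probe with antibodies against the protein itself. Take the expected position from the untagged lane.
3. Choose the regeneration stage with the most target mRNA.
4. Most importantly, load equal amounts of wild-type and mutant or knockdown fin lysate, confirm depletion of the transcript yourself, and score each band with all three antibodies.

Put the arrow on the band that weakens with every antibody and migrates consistently with the untagged product. If 41 kDa survives effective depletion, label it probably nonspecific. The lower bands must pass the same tests, so until then, give only apparent sizes.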